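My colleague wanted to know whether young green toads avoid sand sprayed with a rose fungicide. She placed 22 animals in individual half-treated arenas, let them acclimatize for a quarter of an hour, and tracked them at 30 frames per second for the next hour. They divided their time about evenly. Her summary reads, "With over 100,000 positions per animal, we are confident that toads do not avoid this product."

Tracking densely for an hour is common, but it can end before toads choose where to rest, concealing strong avoidance. Extra frames cannot repair that, and a confidence interval would describe only the hour observed. Her summary should say that no avoidance was detected and that the test was too short to decide. She should repeat it for about 24 hours, with infrared after dark, score a position every 15 to 60 minutes, and test the animals' treated-side percentages against 50%. A few dozen positions spanning the day will answer her question better.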